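A cardiac physiologist would naturally assume that dye fluorescence recorded over the right ventricle comes from that ventricle. In mice, I read, the wall is so thin that the septum behind it probably contributes, adding a late rise that mimics slow conduction.

My other reading concerned bacteriophage entry into mammalian cells. Acid is supposed to strip off the outside particles, but some sugar-binding phages hang on and are tallied as internal. The mechanisms differ, yet both readings seem to borrow signal from next door.

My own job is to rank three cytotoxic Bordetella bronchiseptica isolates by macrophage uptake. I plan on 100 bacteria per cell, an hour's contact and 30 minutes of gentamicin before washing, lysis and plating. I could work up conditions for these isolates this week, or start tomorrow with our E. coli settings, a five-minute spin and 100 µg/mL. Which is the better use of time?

My readout can't tell a compartment from its surroundings either, so anything left nearby adds to it. Live bacteria on the macrophages correspond to the unstripped phage and, more loosely, to the septum. Against internal recovery of perhaps 0.01%, they could raise every count and flatten my ranking.

I'll do the workup, since colonies offer no telltale waveform afterwards. Half-hour killing of this species can demand 1 mg/mL, tenfold our usual dose, although the evidence is narrow. Each full inoculum gets 30 minutes at 0.25 to 2 mg/mL without cells, then washing and complete plating. I want the lowest dose that gives blank plates repeatedly. The infections will go unspun, to keep the macrophages intact and the drug outside them.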